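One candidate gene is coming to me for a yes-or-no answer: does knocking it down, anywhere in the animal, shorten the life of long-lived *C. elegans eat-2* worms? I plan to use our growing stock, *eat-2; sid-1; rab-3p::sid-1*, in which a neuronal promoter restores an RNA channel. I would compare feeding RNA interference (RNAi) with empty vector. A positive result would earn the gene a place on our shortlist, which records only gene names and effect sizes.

The usual approach is to compare survival curves, and its flaw appears when someone reads the result as neuronal. In this strain, *rab-3p::sid-1* makes the intestine respond to RNAi along with the neurons. A claim about neurons alone would require excluding the gut.

My shortlist makes no claim about tissue, though. If knockdown shortens life through neurons, the gene belongs on it. If it does so through the intestine, or through both, the gene belongs there just the same. Finding out which tissue responds could not change that entry, so I have no reason to add tissue controls.

I will synchronize the worms, divide them between candidate RNAi and empty vector, and score coded plates every other day. I will compare survival with a log-rank test and repeat with fresh populations. As with any partial knockdown, I will record an unchanged curve simply as no effect detected. If lifespan reproducibly falls, I will add the gene and the size of the drop to the shortlist.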